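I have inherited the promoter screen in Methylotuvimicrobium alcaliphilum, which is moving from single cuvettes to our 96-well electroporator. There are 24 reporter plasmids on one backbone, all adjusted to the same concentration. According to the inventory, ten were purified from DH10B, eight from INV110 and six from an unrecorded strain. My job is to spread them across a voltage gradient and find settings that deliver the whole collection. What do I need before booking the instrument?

I need to remake fourteen plasmids. A plate electroporator changes how the pulse arrives, but the recipient is the same, and it may yield nothing with DNA from hosts lacking Dcm methylation. INV110 lacks both Dam and Dcm, and I cannot vouch for the unrecorded strain. Matching concentrations will not fix that, and I could mistake empty wells for bad settings or toxic constructs.

I will pass those fourteen through DH10B, which is Dam⁺ Dcm⁺. Every plate will include no-DNA wells and a known replicating vector from DH10B. Using that vector, I will compare voltages, washes and recovery periods on about three days, scoring colonies / (micrograms of DNA × fraction plated). Then I will deliver the collection and check transformants by PCR.

The host effect has had little testing, so I will spare a few wells for equal amounts of one plasmid from INV110 and DH10B. If our backbone is IncP and yields stay low, I will consider a recipient cured of its potentially competing native plasmid, although that benefit is inferred from conjugation.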